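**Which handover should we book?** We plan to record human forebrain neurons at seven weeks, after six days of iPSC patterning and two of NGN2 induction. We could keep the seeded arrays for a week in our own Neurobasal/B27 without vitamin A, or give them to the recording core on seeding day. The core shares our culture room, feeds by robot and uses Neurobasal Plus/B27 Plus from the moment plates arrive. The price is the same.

**Best answer:** People usually fear transporting freshly seeded neurons, but yours won't even leave the room.

The options really differ in how mature the cells are when their medium changes. Early in differentiation, a supplement can influence which cell type develops, whereas the same mixture given later may simply sustain it.

With a same-day handover, Plus reaches your neurons while they still respond to regional signals. It strongly raises posterior genes such as HOXA1 and reduces TBR1, despite your patterning. Retinoids in the supplement are suspected, but the cause isn't settled. The core would return convincing spike trains, and you would mistakenly report them as forebrain activity.

Book the later handover, so that the neurons spend their first seven days in your retinoid-free medium. Switching to Plus then leaves gene expression largely unchanged and still gives strong firing. Continue to finish patterning before adding doxycycline, and keep sister wells on the same feeding schedule. Two weeks after seeding, expect around 80% of their cells to stain for FOXG1 and for TBR1, with little HOXA1.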